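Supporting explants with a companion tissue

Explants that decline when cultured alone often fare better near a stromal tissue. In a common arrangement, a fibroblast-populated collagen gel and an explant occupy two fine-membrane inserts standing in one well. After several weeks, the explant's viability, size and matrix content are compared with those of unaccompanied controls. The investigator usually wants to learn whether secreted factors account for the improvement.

That interpretation requires proof that the tissues stayed apart. Even with 0.4 µm membranes, fibroblasts may colonize the adjacent insert in roughly three weeks and pass for native outgrowth. Observations are sparse and vary among laboratories, so test each system.

Label the fibroblasts stably before starting. Inspect the well floor, insert walls and explant weekly. At harvest, image before rinsing, then examine the explant and its surface layer for the label, using source tissue and unexposed explants as controls. Without this verification, report the improvement and state that contact remains possible.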